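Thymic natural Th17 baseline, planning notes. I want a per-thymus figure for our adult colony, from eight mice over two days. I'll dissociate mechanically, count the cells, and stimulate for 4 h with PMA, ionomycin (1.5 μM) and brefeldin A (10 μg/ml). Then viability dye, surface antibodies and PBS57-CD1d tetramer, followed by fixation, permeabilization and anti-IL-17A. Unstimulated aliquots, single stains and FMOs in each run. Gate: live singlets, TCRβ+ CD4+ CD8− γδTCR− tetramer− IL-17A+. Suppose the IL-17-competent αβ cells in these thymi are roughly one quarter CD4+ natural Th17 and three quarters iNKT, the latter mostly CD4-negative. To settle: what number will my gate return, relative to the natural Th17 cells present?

The gate should return approximately the number of CD4+ natural Th17 cells present, which is about a quarter of all the IL-17-competent αβ cells.

The main thing to weigh is that iNKT cells outnumber my target three to one, and stimulation can lower surface TCR and weaken tetramer staining. To contaminate the count, however, an iNKT cell must both escape the tetramer and express CD4, and most of these lack CD4. As a rough illustration, if 10% were CD4+ and a fifth of those escaped the tetramer, I would gain 1.5 cells for every 25 true ones, an excess of 6%. That hardly affects a colony baseline.

PMA can also dim CD4, but mouse cells generally remain distinguishable after four hours, and I'll place that gate on the stimulated samples. The CD8 and γδTCR exclusions remove double-positive thymocytes and γδ cells. Four hours of PMA and ionomycin with brefeldin A is enough to reveal cells already able to make IL-17 and too short to differentiate new ones. The unstimulated aliquots and FMOs will define the background.

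For each mouse, I'll take the gated events as a fraction of live singlets, subtract the unstimulated fraction, and multiply by the viable cell count from before stimulation. Because these cells are rare, I'll acquire a few million events per sample and report the mean and spread across the eight thymi.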